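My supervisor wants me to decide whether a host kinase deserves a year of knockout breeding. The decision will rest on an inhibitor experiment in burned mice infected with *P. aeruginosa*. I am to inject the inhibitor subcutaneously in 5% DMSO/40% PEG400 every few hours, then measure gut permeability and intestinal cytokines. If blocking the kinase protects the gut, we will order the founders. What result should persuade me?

Ordinarily I would compare treated with untreated mice, but that could have us breeding knockouts over a vehicle effect. Repeated DMSO/PEG400 injections alone reduce gut inflammation and bacterial spread in this model, and can about halve permeability. I need controls given vehicle at an identical volume, site and schedule. Since it's unsettled whether solvents or fluid explain the benefit, I would pilot vehicle, equal-volume saline and no injections before any change of formulation. I'll recommend ordering founders only if the inhibitor clearly improves on those matched controls.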